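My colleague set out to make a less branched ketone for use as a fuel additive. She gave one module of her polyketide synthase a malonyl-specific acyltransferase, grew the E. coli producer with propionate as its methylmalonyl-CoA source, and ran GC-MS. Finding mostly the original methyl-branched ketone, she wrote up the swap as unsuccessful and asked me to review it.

Most people would try another donor domain next, but it would face the same shortage. Propionate-fed cells offer abundant methylmalonyl-CoA and little malonyl-CoA, which can overwhelm a real preference for malonyl units. She should introduce the importer MatC and the ligase MatB, then supply 20 mM neutralized sodium malonate alongside 20 mM propionate. That can tip the ratio a hundredfold or more, although her domain may respond differently. She should measure both ketone titres against controls missing the genes, malonate or both. Until then, her report should call the swap undetermined.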